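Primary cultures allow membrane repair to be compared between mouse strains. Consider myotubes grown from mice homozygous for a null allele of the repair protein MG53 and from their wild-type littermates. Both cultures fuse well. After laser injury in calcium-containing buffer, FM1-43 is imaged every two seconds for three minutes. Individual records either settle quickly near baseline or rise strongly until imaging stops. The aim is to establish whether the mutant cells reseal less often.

The choice of endpoint depends partly on how the protein was removed. An shRNA leaves a remainder that probably differs from cell to cell, and as many as half of the records may then be indeterminate. Such experiments call for gridded dishes, numbered cells and a count of those lost one hour after injury. For annexins, transduction may also have to follow the start of differentiation so that fusion can proceed.

A homozygous null animal leaves no such remainder, and these records divide cleanly. Conventional analysis is therefore appropriate.

Define the repaired and unrepaired patterns using wild-type myotubes injured in the presence and absence of calcium. Classify every record without knowing its genotype, and express the unrepaired cells as a proportion of all those injured. Compare genotypes with each animal's culture as one replicate, and present the curves as well.

Reports of indeterminate records and later detachment are inconsistent between laboratories, so neither should be assumed for a new preparation. Inspect your individual curves for intermediate shapes before averaging them.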